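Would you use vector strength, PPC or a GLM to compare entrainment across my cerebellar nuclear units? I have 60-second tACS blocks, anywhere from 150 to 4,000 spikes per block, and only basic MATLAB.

I would use PPC, on both ordinary and doubled phases. Vector strength is biased upward at low counts, averaging about 0.07 by chance with 150 spikes versus 0.014 with 4,000, so slower units would look more entrained. A GLM is worth the work only if you need to account for movement or spike history.

With spike phases in radians in ph, use N = numel(ph); ppc = (abs(sum(exp(1i*ph)))^2 - N)/(N*(N-1)); which needs no toolbox. Keep negative values, as they are normal around zero.

Differently oriented Purkinje cells may drive your units at opposite phases, which cancel in PPC, so check the histograms and repeat with 2*ph. Report both scores and test the larger for responsiveness, treating shuffles identically.

Calculate each per block, average within each unit and condition, and compare with sham or baseline at the same frequency. The 150-spike blocks will still be noisy, so repeat those if possible. Because nuclear cells often fire regularly, test significance by shuffling interspike intervals rather than with a Rayleigh test.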